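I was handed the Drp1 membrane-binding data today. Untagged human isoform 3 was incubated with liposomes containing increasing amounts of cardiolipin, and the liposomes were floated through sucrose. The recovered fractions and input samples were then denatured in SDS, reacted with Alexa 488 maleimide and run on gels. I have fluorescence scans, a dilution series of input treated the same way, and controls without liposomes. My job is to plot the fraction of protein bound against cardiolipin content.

Alexa 488 on Drp1 makes me pause, because cysteine labeling with it can essentially abolish lipid-stimulated GTPase activity and can spoil binding. That matters when labeled protein has to function on a membrane, particularly when unlabeled protein is present to cover for it.

Here, though, the dye went on after flotation and denaturation. Every molecule was unmodified when it met the liposomes, so the dye is only a gel stain and cannot have changed what bound. I can use ordinary densitometry.

I will subtract local background, confirm that the bands lie within the linear range of the dilution series, and convert intensities to amounts. After correcting for the portion of each sample loaded, I will divide floated protein by input, subtract the value without liposomes, and plot the result against cardiolipin content.

If we later label Drp1 beforehand for live imaging, I will check that probe alone for binding and stimulation, since labs' experiences with such probes are mixed. These gels need no such test.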